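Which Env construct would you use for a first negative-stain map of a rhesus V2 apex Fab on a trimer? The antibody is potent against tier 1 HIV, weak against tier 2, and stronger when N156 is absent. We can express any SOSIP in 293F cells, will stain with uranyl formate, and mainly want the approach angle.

Think about whether your probe has room to land. Subunit contacts can hide a site so thoroughly that the target seems to be missing. Histologists meet something similar when one antibody misses a synaptic protein in resin-embedded autopsy brain while others detect it, possibly because its particular site is masked or changed.

Your neutralization profile suggests that neighboring protomers get in the way. With well-closed Env, you may see Fab exclusively on single protomers and decide that it wrecks trimers. It may really need occluded-open ones, which have rotated outward without falling apart.

The N156 effect is your cue to make a stabilized N156Q trimer, which can turn undetectable complexes into obvious classes. Keep N160. CH505 with a chimeric gp41, E64K and A316W is a reasonable start, though evidence is thin and strain may matter. Check PGT145 binding before using that column, since some N156 mutants barely bind and give more non-native particles. Once EM confirms intact trimers, mix 10 µg with 36 µg Fab in 100 µL overnight at 22°C, including the parent for comparison.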